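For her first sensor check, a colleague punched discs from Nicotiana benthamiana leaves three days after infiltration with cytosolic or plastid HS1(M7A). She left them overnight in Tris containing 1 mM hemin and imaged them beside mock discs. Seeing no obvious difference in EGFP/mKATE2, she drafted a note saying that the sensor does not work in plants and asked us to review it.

That note could condemn a functional sensor. Hemin without surfactant can fail to register even in the cytosol, probably because discs absorb it poorly. She should instead drive heme synthesis up with 0.5–2 mM 5-aminolevulinic acid in darkness and, separately, down with 125–500 µM gabaculine, each for 24 hours. Relative to mocks, the ratio should drop with the former and climb with the latter in cytosol, plastids and mitochondria, though scarcely in nuclei. Because laboratories disagree, she should retest hemin alongside them before rewriting her note.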